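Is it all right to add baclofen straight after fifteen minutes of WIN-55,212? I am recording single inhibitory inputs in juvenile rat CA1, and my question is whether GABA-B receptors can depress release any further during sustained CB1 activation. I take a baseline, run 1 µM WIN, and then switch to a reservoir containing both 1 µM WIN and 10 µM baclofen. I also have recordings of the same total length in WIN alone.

Traces like yours arise as WIN accumulates in the slice and holds release down, with baclofen acting on what remains. That persistence is a nuisance if WIN merely labels an input before baclofen is tested alone. Then you would try a two-minute exposure with rapid perfusion and wash back to baseline. Your second reservoir contains WIN because you need continued CB1 activation, so carry on as planned. Confirm a stable, measurable response before switching, express the combined effect relative to that plateau, and use your WIN-only recordings to account for drift.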